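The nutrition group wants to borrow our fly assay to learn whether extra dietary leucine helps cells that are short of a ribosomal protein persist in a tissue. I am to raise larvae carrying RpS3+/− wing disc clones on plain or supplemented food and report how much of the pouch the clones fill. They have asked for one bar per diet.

Each diet needs a bar for each sex. Minute clones fill much less of the pouch in males, so a supplemented sample rich in females could fake a benefit. I will sex larvae before dissection and compare loser area divided by pouch area within one sex and heat-shock batch. Autosomal FLP would not remove the gap, and neutral clones would not reveal it, since they lack it. I will score apoptosis at clone borders separately, because it shows no detectable sex difference and coverage alone cannot tell me whether leucine changes competitive death.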